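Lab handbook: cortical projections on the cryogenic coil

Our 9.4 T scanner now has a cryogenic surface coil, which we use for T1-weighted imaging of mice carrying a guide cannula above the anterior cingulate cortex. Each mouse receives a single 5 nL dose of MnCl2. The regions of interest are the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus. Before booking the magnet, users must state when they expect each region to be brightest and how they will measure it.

Base the forecast on how long each region keeps receiving manganese. Ranking by distance can give the wrong direction of change.

1. Divide path length by about 5 mm/h, a speed borrowed from optic nerve. Even 8 mm takes under two hours, so arrival order says little at 6 h.
2. Expect direct targets to brighten early and fade, because the injection site is nearly empty by 24 h while clearance continues. This includes the reticular nucleus and the distant, sparsely supplied locus coeruleus.
3. Expect gains beyond a heavily loaded relay. The striatum may keep feeding the pallidum and nigra, so these nearer regions should still rise. An indirect route alone is insufficient.
4. Scan before injection and at 30 min, 6 h and 24 h. A lone 24 h scan understates early targets.
5. Locate the dark injection core at 30 min, since a millimeter's error can label different targets. Confirm that the site later fades, because the forecast depends on it.
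6. Align and intensity-normalize the images, correcting for the coil's falloff with depth. Place bilateral regions about 0.3 mm wide.
7. From mean intensity S, calculate 100 × (S(t)/S(30 min) − 1). This reference discounts early diffusion.
8. Compare 6 h with 24 h in a mixed model with animal as a random effect, because scans of one mouse are related.
9. Report extent, meaning significant voxels divided by all voxels in the structure, separately. Intensity can fall while extent holds.
10. Inspect the fourth ventricle and neighboring tissue, since spillover can mimic axonal delivery to the locus coeruleus.

These expectations rest on limited evidence from male mice. Two delayed scans cannot locate a peak, and timing cannot count synapses: the striatum receives direct input, yet its enhanced volume can keep growing. Run a pilot series for larger doses, sustained delivery, larger brains or impaired transport.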